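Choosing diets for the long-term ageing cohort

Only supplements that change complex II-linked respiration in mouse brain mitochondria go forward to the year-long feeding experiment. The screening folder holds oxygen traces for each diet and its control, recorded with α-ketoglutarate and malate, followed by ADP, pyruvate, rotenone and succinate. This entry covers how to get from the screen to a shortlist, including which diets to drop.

1. Drop no diet because these succinate rates match. Even with rotenone, α-ketoglutarate can suppress them enough to hide an effect, probably by favouring oxaloacetate, which inhibits complex II.
2. Rescreen with 10 mM glutamate and 2 mM malate, omitting α-ketoglutarate, because glutamate removes oxaloacetate. Keep the later additions unchanged.
3. Run the old mixture alongside on each preparation. Evidence for the suppression is limited, and it may vary by diet, so a fixed correction is unsafe.
4. Shortlist from the succinate plateaus with glutamate, since these better reflect capacity.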